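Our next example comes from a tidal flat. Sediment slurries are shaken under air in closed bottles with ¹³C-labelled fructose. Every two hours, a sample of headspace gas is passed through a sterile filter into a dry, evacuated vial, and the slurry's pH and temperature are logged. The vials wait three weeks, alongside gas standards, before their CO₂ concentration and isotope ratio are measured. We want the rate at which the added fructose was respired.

Does the wait matter? It would if we had stored slurry water, because microbes can go on turning labelled sugar into CO₂ despite mercuric chloride. We would then freeze matching aliquots and reject vials holding more label than sugar consumption allowed. These vials, however, contain only gas. The cells and fructose stayed in the bottle, so no new labelled CO₂ can form.

Proceed normally. Check the standards for leakage, use pH, temperature and salinity to include dissolved inorganic carbon, correct for the gas removed, and fit total excess ¹³C against time.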